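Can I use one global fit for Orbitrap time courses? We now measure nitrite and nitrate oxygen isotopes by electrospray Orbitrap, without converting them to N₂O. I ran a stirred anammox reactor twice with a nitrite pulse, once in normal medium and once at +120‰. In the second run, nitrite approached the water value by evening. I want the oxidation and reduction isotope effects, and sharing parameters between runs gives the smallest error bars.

Check that the runs agree before sharing anything. Such fast labelling points to rapid oxygen exchange between nitrite and water. If your exchange term, k(δwater + εeq − δnitrite), misses part of that process, the error grows with enrichment and can end up in the isotope effects. Changing instruments cannot remove it, and a global fit can return a precise compromise between incompatible values.

Add runs near +25 and +55‰, aiming for three per level, with each biomass batch represented at every level. Fit each run independently, allowing the effects either sign. Then graph all parameters against water δ¹⁸O. Include the combined nitrate term, E = ⅔εoxidation + ⅓εwater, where εwater describes water oxygen incorporation. It is better constrained than its parts but can still slope.

Real isotope effects would give horizontal lines, so go global only if yours do. Otherwise, try several fixed, common values of k and quote whatever slope remains as model uncertainty. For natural samples I would favour the normal-medium estimates, though they could be biased too.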